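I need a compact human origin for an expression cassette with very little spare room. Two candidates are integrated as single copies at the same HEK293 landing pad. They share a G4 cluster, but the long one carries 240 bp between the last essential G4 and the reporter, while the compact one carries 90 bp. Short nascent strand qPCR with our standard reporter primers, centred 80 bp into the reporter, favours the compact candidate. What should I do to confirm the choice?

Retest the compact candidate with an amplicon centred 230 bp into the reporter. Your standard primers read it 170 bp from the G4, while reading the long candidate at 320 bp. Nascent strand signal can fall appreciably over that gap despite the length of the strands, perhaps about twofold. That estimate is thinly supported, so measure the effect in your cells.

The placement rule is reporter offset = D − L. Here D is 320 bp, counted along the G-rich strand from the last essential G4's 3′ end to the amplicon midpoint, and L is the intervening 240 or 90 bp. Allow about 20 bp of mismatch.

Standardise each pair against genomic DNA from the relevant line. Divide by a strong endogenous origin's signal from the same preparation, correcting for copy number, and measure background roughly 5 kb away.

Use both pairs and a more distant one on at least two clones per candidate, then graph signal against G4 distance. Call the compact origin stronger only if it wins at several equivalent distances. Should its peak shift or spread, avoid ranking from one point.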